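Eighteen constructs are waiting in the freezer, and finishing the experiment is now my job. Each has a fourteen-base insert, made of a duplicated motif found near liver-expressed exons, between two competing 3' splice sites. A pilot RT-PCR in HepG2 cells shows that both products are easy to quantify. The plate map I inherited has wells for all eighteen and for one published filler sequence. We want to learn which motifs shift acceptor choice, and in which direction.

The usual analysis subtracts the filler's value from each candidate's, which builds any activity of the filler into all eighteen answers. Its designers may have ruled out only exonic signals. There are hundreds of short intronic motifs, and in this position they mostly suppress the intron-proximal site. With one in the filler, I would overlook real suppressors and mistake inert inserts for enhancers.

So the main change is to the plate map. I am expanding it to nine unrelated fourteen-base controls, including the filler.

Before ordering oligos, I will scan each control in its cloned context for exonic enhancers, exonic silencers and conserved intronic elements, covering both junctions and whole motif families. Should I lack an intronic catalog, I can derive one from mammalian alignments. That means tallying words of five to seven bases within 400 intronic bases on either side of internal exons, then keeping those more often conserved than other words of equal length (chi-squared, Bonferroni-corrected p below 0.001).

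Next, everything goes into triplicate transfections. Some controls may shift splicing with no recognizable motif, and only running them side by side will reveal that.

I will express each result as distal / (distal + proximal) and look at the controls first. To be reclassified, a control must both contain a motif and shift as that motif predicts. My report will name those and also display any outliers I cannot explain.

Then I will test candidates against the mean of the retained controls, using a t test at p below 0.01. Differences among control sequences will tell me how large an effect deserves attention. A second pass against the most suppressive retained control will show which calls are secure.

Evidence on how often controls misbehave is thin, so I will rely on my own HepG2 measurements. Activity of a duplicated motif here also won't establish what it does in its own gene.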